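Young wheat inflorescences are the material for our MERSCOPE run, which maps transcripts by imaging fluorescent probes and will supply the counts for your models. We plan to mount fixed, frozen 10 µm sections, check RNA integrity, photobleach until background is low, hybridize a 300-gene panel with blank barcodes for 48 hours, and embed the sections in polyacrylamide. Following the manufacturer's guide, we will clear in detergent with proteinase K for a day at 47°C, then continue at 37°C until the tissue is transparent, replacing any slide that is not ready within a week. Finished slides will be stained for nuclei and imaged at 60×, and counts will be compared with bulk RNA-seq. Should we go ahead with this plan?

The step I would look at hardest is clearing until the tissue is transparent. Detergent and proteinase K remove lipids and proteins, but leave cellulose and wall-bound phenolics such as ferulic acid. A 10 µm section should lose most of its protein quickly, while its walls may go on scattering light. You could therefore keep a usable slide warm for a week, waiting for a change these reagents cannot produce.

Meanwhile, the remaining phenolics can oxidize in warm, aerated buffer, forming colored and fluorescent products. Photobleaching destroys the fluorophores present at the time, but does not necessarily remove their precursors. Your low background reading would be three to nine days old by imaging, and the slides cleared longest could be the brightest. Since each transcript is decoded from faint spots across several rounds, added glow means missed calls. If it varies between tissues, my models could mistake those losses for expression differences. Blank barcodes mainly measure false calls, and agreement with bulk RNA-seq can hide local losses.

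RNA decay worries me less, because you check integrity, each transcript carries many probes, and clearing conditions suppress RNases. Diffusion should also be minor once the RNA is anchored in the gel. Returning autofluorescence is the risk your checks leave open. I think it is plausible enough to test before paying for a full run, though I cannot say how strong it will be in such young tissue.

I would go ahead only after a small clearing trial. Take spare sections through the same bleaching, mock hybridization and embedding, then image them in the readout channels at fixed exposure before clearing and after one, three and seven days. Adopt the shortest clearing that gives low background, even if the walls remain visible. Then recheck each real slide just before nuclear staining and bleach again if needed, which is compatible with the panel because the fluorescent readout probes have not yet been added.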